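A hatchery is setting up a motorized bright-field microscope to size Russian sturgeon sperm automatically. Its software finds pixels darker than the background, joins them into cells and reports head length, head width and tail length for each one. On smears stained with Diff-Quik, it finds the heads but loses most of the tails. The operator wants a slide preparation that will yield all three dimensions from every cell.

The usual remedy is longer staining, but Diff-Quik swells these heads despite fixation while tails remain faint.

Consider how each number arises. The software traces a stained object, so reported width equals original width plus swelling plus tracing error. Averaging reduces random tracing error but leaves the swelling. Reported tail length equals actual length minus whatever is too pale to detect. Brief dips remove the first bias and worsen the second, and plain eosin behaves similarly. Since timing only exchanges errors, the stain must change.

Use Spermac, which shows the tail without evident head swelling. Immerse smears in its fixative for 5 minutes and air-dry at 37 °C for 15 minutes. Apply solutions A, B and C for 1 minute each, washing in tap water after each. Dry, image at 1000× and measure about 30 cells per male.

Support for this preparation comes from one laboratory, so inspect a few traced slides before automating. Expect heads roughly 8 µm long, including the acrosome, and tails just over 50 µm, including the midpiece. Rounded heads suggest swelling.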